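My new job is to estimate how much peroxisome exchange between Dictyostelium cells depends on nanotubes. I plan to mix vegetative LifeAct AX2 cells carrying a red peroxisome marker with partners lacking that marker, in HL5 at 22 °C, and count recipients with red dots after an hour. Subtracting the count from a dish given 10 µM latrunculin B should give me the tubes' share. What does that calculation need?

It needs a dish without tubes, and mine would be full of them. That dose of latrunculin B raises nanotube frequency over tenfold in these amoebae. Whether transfer rises too is unknown, but the subtraction would be meaningless either way.

I should use 50 µM cytochalasin D, which leaves none detectable. First I'll set up vehicle, each drug alone, and both together, all with equal DMSO, and count tubes in living cells by brightfield. The two-drug dish matters most, because untreated tubes are too scarce to show a convincing disappearance. Then I'll wash and watch for normal shape and crawling.

Even then, I can't call the whole difference tube-mediated, since cytochalasin can also affect engulfment and movement.

Is this certain to give me a usable control? No. It suppresses tubes under these conditions, but I can't assume that my cells will stay healthy at 50 µM.

If latrunculin leaves tubes, both cytochalasin dishes lack them, and the cells recover, I'll run the exchange assay with cytochalasin D. If it leaves tubes or lasting damage, I'll change the dose or drug.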